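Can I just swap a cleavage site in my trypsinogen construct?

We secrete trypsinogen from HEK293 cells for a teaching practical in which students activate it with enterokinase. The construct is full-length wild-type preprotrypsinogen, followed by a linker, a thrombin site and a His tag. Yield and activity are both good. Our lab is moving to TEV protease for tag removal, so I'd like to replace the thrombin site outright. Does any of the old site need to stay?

No, a straight swap is fine. Replacement causes trouble when a new activation site displaces trypsinogen's acidic N-terminal propeptide, which can reduce expression and the activity you recover. In that situation, you keep the propeptide upstream of the new site.

Your thrombin site is in the C-terminal tag linker, so the propeptide and activation junction remain intact. Substitute the TEV site, purify as usual and confirm tag removal on a gel or blot. Then run your normal enterokinase activation check before giving the batch to students.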